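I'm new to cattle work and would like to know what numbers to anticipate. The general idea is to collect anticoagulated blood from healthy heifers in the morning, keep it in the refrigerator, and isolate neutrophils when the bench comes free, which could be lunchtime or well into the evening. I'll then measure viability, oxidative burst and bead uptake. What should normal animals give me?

Your numbers will depend on when that bench comes free. With blood at 4°C, expect roughly 90% viability if isolation starts within three hours. By six, expect about 80% and a lower burst. By twelve, a third or more of the cells will stain as apoptotic, even from perfectly normal heifers. Viability falls similarly in ACD and EDTA.

Bead uptake can mislead you. At three hours it reads a few points higher in percentage and about half again as high in fluorescence. At nine to twelve hours the average percentage of positive cells is near fresh values, which does not show that they are healthy.

Since you want viability and burst, reserve the bench for no later than three hours after your first bleed. Keep the tubes steadily at 4°C and off ice, note their delays and match those across any groups. To justify a later slot, first compare immediately processed and delayed tubes from a few animals, using your assays plus annexin V and propidium iodide. Otherwise, take the early slot.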